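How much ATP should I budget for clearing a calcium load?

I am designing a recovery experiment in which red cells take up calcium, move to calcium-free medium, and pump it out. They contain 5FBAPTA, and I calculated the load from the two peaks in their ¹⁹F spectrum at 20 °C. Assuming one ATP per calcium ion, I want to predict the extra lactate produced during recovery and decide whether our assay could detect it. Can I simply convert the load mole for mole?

Glycolysis yields about one ATP per lactate, so that is a reasonable first estimate, but the load you are converting is probably too small. In red cells, part of the chelator seems to hold calcium while associated with protein. At 20 °C this pool gives no distinct peak, yet it may contain about a third of the chelated calcium. Your ATP and lactate predictions would both inherit the omission.

Remeasure the load on a parallel aliquot taken just before recovery. Wash it in saline without calcium, freeze and thaw it, and obtain a relaxed spectrum at 37 °C. Fit F at 0 ppm, B at 5.8 ppm and the broad P at 7–7.5 ppm, taking care that baseline correction leaves P intact. Find total chelator, C, from a known spike of its potassium salt. The load is C × (B + P)/(F + B + P). Repeat after recovery and convert the difference to ATP.

The assignment rests on indirect evidence, so use your own P and check that it rises when an ionophore lets calcium in.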